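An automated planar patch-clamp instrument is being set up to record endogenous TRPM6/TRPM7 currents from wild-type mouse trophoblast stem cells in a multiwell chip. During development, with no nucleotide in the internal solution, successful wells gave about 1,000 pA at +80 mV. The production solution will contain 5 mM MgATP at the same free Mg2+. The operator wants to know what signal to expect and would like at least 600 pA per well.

**1. What amplitude should the operator expect?**

Expect about 300 pA, from I = 1,000 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. Chips dialyse cells just as pipettes do.

**2. Why doesn't TRPM6 preserve the signal?**

Complete MgATP insensitivity was reported after overexpression. Native TRPM6 merely doubles the IC50, from roughly 1.5 to 3.2 mM, even with free Mg2+ matched.

**3. Which concentration meets the target?**

Try 2 mM, which predicts about 700 pA. Verify this estimate against nucleotide-free wells run alongside, once currents have plateaued.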